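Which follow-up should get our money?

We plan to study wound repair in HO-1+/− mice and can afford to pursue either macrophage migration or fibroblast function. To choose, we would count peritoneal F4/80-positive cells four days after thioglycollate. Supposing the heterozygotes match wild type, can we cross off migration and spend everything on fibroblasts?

Best answer: No, you would be discarding a real defect. Macrophages from these mice move less in transwells, yet reach ordinary numbers by day 4.

On that day, give each genotype either 1.25 µg LPS or PBS intraperitoneally, then lavage after four hours. Compare how far LPS lowers the count in one genotype against the other. Expect a marked drop in wild types and no clear one in heterozygotes. However that comes out, measure transwell migration toward MCP-1 using macrophages given no LPS. Keep migration on your shortlist and allocate the money after those assays.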